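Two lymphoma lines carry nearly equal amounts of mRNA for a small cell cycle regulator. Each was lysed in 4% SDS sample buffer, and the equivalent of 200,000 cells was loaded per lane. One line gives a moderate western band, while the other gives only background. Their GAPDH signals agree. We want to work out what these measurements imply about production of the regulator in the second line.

Compare lysis with and without 300 mM NaCl before inferring anything about production. The reason follows from how a band forms.

Within the linear range, signal above background is S = k × N × P × R. Here k is detection efficiency, N is cell equivalents loaded, P is target per cell and R is the fraction recovered. A blank lane means that S lies below a threshold T, so P < T/(kNR).

GAPDH checks N but leaves the target's R unknown, and 4% SDS does not ensure that R equals one. The smaller R is, the more protein a blank lane can conceal.

To isolate R, split each culture equally, lyse the halves in the two buffers with identical sonication and heating, and blot them together. Since k, N and P are matched, a reproducible gain indicates better recovery. A new band verified by knockdown establishes that P exceeds zero, and subsequent turnover experiments should use that buffer.

Salt's benefit is documented only qualitatively for one protein, and an unchanged signal does not prove complete recovery.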